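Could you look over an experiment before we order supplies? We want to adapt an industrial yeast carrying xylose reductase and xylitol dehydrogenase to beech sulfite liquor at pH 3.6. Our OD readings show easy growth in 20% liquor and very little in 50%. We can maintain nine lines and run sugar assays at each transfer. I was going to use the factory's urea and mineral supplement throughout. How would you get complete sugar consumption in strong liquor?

Put about six of your nine lines on 10 g/L yeast extract, restart them thinly, and test the resulting clones in factory medium afterwards.

Your yeast will work through hexoses and acetate before xylose. On lean supplements it may stop growing before that last phase, so it can gain tolerance with little selection for xylose use. Extract helps cultures grow dense enough to get there, and some of their descendants will do the same on urea and minerals.

Keep the remaining three lines on 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, trace elements and vitamins. Buffer all nine with 50 mM potassium hydrogen phthalate to counter the pH rise from acetate consumption. Begin at 20% liquor with 20 g/L added xylose, reduce that to 10 g/L at 30% liquor, and omit it above 50%.

Seed each flask at no more than OD600 0.1, especially early, since crowded cells tolerate inhibitors without having adapted. Passage as growth ends, using your assay to verify xylose depletion. Any line stuck at low density with xylose remaining should get a branch in extract. Move toward roughly 90% liquor, advancing each time lag and final density settle.

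Finally, pick several colonies per line and grow them in strong liquor with factory supplements. Expect some from the rich lines to do poorly. Favor low residual xylose and high biomass over short lag, because the first clone to start may hardly touch xylose. Assay in the liquor itself, as clean medium can hide the defect. Retest if you later add a production pathway or remove the vitamins.

This advice has not been established across strains and liquors, and the allocation is my own estimate. Should your three mineral lines keep exhausting their xylose, you may be able to skip the extract.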